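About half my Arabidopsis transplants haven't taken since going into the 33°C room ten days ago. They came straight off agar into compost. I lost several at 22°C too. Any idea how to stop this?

Most likely the seedlings are drying out before their roots establish. Plate-grown plants have little protection against water loss, and 33°C makes that much worse. The losses at 22°C suggest the transfer itself needs attention too.

Next time, transplant at 7 to 10 days old into fine, thoroughly moistened compost. Lift each seedling from under the cotyledons without squeezing the stem, rinse off any agar, and lower the root into a hole. Keep them under a clear lid at 22°C for four or five days, then vent it gradually over three more. Move them once they have new leaves, ideally with two days at 28°C on the way. Water from below and treat your controls on the same schedule.

In the heat, aim for at least 80% relative humidity throughout, as hot, dry air can probably pull water from leaves faster than roots replace it. Check with a logger at plant height. If it reads low, add a humidifier or vented lid and recheck the temperature.

Check a few casualties now. Crisp seedlings point to drying or root damage. A pinched, brown stem base means damping off, which calls for fresh compost, clean trays and less water. If plants root well but later bleach or stall even in humid air, suspect the heat itself. Cooler nights or 28 to 30°C would help, if your experiment allows.

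Pot up a third more than you need, and if you don't need plates for selection, sow directly onto compost and skip transplanting altogether.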